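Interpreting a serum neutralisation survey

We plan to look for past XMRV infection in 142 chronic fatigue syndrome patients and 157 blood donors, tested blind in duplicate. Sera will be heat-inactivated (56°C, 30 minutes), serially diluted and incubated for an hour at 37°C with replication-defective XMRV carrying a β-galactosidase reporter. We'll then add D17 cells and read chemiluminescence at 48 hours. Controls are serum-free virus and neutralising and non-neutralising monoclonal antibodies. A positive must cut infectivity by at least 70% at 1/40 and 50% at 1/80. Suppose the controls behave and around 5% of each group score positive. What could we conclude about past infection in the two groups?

You could conclude that inhibitory sera are about equally common in both groups, but not that 5% of either had been infected with XMRV. The result gives no support to an association with chronic fatigue syndrome, although roughly seven or eight positives per group cannot exclude a modest difference.

The assay measures loss of reporter signal, whatever its cause. At dilutions as low as 1/40 and 1/80, cross-reactive antibodies, other heat-stable inhibitors or effects on the D17 cells could readily take a few sera past the threshold. Heating removes complement activity but leaves these. The monoclonal controls show that the virus can be neutralised, without showing that inhibition by human serum is specific. XMRV also arose by recombination during laboratory passage of a tumour in mice and is not known to circulate in people, so nonspecific inhibition is much the likelier explanation.

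Retest the positives against the same particles bearing an unrelated envelope, such as VSV-G. Similar inhibition would show nonspecificity, while any XMRV-selective activity would still need confirmation with purified IgG and immunoblotting.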